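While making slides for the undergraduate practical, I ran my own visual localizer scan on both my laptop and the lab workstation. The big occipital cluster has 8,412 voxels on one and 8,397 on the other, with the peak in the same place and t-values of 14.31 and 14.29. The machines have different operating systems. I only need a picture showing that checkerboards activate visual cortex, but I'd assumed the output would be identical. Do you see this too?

Differences that small are normal, and nothing is wrong with your analysis. Operating systems use different maths libraries, and tiny rounding differences accumulate through motion correction, registration and model fitting. That nudges a few borderline voxels across the threshold. Slightly different software versions can do the same.

Your clusters differ by 15 voxels, under 0.2%, with the same peak location, so use whichever picture looks better. An axial or sagittal slice through the calcarine sulcus will show it nicely.

If the students will run the analysis themselves, warn them that their numbers may differ slightly from your slide. For a research study, just process everyone with the same operating system and software version.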